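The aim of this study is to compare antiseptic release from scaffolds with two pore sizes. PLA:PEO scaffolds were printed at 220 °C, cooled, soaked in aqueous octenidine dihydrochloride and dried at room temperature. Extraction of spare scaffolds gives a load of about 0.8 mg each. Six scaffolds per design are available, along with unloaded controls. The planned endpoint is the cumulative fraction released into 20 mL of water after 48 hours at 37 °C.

The drug was added after the scaffolds had cooled, so it never experienced the printing temperature. Octenidine that passes through a melt near 220 °C can become poorly water-soluble, which calls for solubility testing of heated drug and a surfactant medium. Here the ordinary salt's solubility applies, and the maximum concentration of about 0.04 mg/mL is well within sink conditions. Testing will therefore proceed in water. Absorbance at 280 nm will be blanked against unloaded scaffolds, and cumulative release, corrected for withdrawn samples, will be compared between pore sizes.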